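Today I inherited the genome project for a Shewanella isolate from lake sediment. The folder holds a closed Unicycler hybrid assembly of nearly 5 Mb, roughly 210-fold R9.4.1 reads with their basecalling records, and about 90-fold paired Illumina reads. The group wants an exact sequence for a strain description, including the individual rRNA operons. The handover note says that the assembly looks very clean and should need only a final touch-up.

My instinct is to keep noisy reads away from a clean assembly. But where would its remaining errors be? Many are probably in repeats like those operons, where short reads cannot tell which copy they belong to. An Illumina-only touch-up could leave dozens of errors. Medaka can reach those sites, at the price of a thousand or more new errors, mostly homopolymer indels. Since short reads remove those readily, I should accept the trade and hope to end with a handful.

I'll start by plotting Illumina depth. If it is patchy, medaka's mistakes could persist and wipe out the gain.

If it is even, I'll look up the basecaller, pick the matching model and run medaka once on the existing assembly. Reassembling with Flye should end up much the same. Four Racon rounds first would barely help, so I'll omit them, and I won't use Racon afterwards. I'll label the medaka file as unfinished so that nobody uses it.

Then I'll do four rounds of NextPolish with the short reads. The finisher has to undo medaka's damage, so POLCA is my fallback, and Pilon and ntEdit are out. I needn't add Polypolish on top.

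I can't assume this carries over to Shewanella or to current software, so I'll also run NextPolish on the untouched draft. Wherever the two end products differ, I'll examine both read sets, starting with repeats and homopolymers.

Should we get a HiFi reference, I can score them properly. I'd mask positions with depth under 40, mapping quality under 40, or a second allele at least 40% as common as the first. After aligning with MUMmer, I'd tally substitutions and indels separately and scale each by assembly length over aligned length. I'd treat a gap of just a few errors as a tie.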